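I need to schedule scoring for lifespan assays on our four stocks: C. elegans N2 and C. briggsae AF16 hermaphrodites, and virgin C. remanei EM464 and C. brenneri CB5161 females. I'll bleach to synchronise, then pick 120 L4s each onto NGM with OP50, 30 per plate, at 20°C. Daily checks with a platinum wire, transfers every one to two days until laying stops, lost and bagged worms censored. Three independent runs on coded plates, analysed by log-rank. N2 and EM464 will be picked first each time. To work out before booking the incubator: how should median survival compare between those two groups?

I'm starting from an assay built around N2, which stays on its lawn and lays self-fertilised eggs. Virgin EM464 females roam in search of mates, so I expect more to be lost up the walls. Those are censored, and even losing half leaves about 60 deaths per run. Reversing the comparison would require strongly selective loss of the longest-lived females, which seems unlikely. They also have no laying period to time transfers by, so I'd move them on N2's schedule.

Could EM464 or N2 be an atypical laboratory strain? That would matter for a claim about whole species, but the question concerns these two stocks, so any peculiarity is part of what is being measured. Picking females at L4 also spares them the survival cost of mating.

I therefore expect EM464 to have the longer median survival. As rough planning figures at 20°C, I'd allow 16–20 days for N2 and around 25–35 days for EM464, with the size of the gap less certain than its direction. I'd book about eight weeks per run to cover the last survivors, and expect daily scoring of EM464 to continue well after N2 has finished.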